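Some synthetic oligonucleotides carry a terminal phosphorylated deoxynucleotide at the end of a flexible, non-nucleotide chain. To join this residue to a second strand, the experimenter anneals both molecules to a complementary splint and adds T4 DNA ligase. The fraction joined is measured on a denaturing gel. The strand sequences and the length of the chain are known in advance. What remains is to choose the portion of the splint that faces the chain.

This portion, the spacer, must fit within the tether's reach or be able to loop out. Adenines seem a natural choice because they stack like a helix, but an overlong stack can hold the reacting ends apart.

First, multiply the tether's extended phosphate-to-phosphate length by 0.79 to estimate its typical span. For hexaethylene glycol, 24.5 Å becomes about 19 Å. Next, calculate the span in ångströms of n stacked bases, taking m = n + 1:

d = √[(3.3m)² + (20 sin(17.3° × m))²]

Two bases give 18.6 Å and are the best match. Six give about 29 Å, and at that length adenines nearly abolish ligation while thymidines still permit a useful yield. Thymidine is therefore the default, especially for an overlong spacer.

Ligate at 20°C using 3.3 µM substrate, 4 µM enzyme, 1.25 equivalents each of splint and acceptor, and at most 33 µM ATP. Follow substrate, adenylate and product over time.

The geometric explanation is inferred, and it rests on one ligase, tether and junction. Treat the calculated length as a guide and test its neighbors.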